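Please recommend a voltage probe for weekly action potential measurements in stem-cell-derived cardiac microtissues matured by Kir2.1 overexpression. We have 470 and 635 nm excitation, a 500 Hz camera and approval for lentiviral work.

I'd use the genetically encoded sensor JEDI-1P, delivered by lentivirus. It suits your 470 nm excitation, is fast enough for 500 Hz imaging, and lets you follow the same tissues weekly without restaining. First check that your Kir2.1 construct carries no GFP, which would swamp the signal.

Transduce the cardiomyocytes before aggregation for even labelling, using a cardiac troponin T promoter. Try multiplicities of infection of about 1, 3 and 5, allow a week, and choose the lowest that gives clean traces. Compare beating with untransduced tissues.

Record for 5 to 10 seconds at 37 °C through a roughly 525/50 nm filter, with minimal light. The sensor dims on depolarisation, so invert the traces. Kir2.1 often suppresses spontaneous beating, so plan on field pacing at about 1 Hz. Your frame rate is ample for action potential duration but too slow for true upstroke velocity.

Motion is the main artefact, especially during repolarisation. Average over the whole tissue, and check a few spare tissues with para-aminoblebbistatin, since ordinary blebbistatin is phototoxic under blue light.

Overexpressed Kir2.1 can modestly shrink JEDI-1P's response and shift its voltage curve positive. The effect in cardiomyocytes is uncertain, so check durations against the dye below in pilot tissues, and compare amplitudes only after calibrating at matching Kir2.1 expression.

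The far-red dye BeRST 1, at about 0.5 to 1 µM for 20 minutes with 635 nm excitation, is better if the tissues are already formed or contain GFP. It mainly labels outer cells and needs reloading, so test repeated staining or use sister tissues each week.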